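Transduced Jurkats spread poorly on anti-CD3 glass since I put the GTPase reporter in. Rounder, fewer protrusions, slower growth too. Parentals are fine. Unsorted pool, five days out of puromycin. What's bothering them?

Most likely the reporter is soaking up the active GTPase and competing with its effectors. Rac and Cdc42 binders can do exactly this, and puromycin may have enriched high expressers.

Plot spread area against reporter brightness after 5 to 10 minutes on anti-CD3. If the brightest are roundest, sort the dimmest cells you can image, rest them a week and freeze some early. If those still struggle, use a weaker or inducible promoter, or fewer binding domains.

If brightness makes no difference, suspect lingering selection stress or reduced surface CD3. Check viability and CD3 by flow against parentals, test for mycoplasma, and retry after another week below a million cells per ml. A fluorophore-only pool, selected alongside, will separate the reporter's effects from the procedure's.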